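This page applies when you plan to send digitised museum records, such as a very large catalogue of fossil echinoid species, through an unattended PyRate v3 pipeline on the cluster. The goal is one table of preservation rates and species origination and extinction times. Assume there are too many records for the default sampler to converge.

The natural choice is Gibbs sampling plus -mG for unequal preservation, but on some large brachiopod and bivalve genus datasets, that pairing jumps after apparently settling. For echinoid species, start as follows.

1. Use Gibbs without -mG, because in those groups it closely reproduces Metropolis-Hastings times and preservation rates.
2. Plot whole traces and binned preservation rates for ten age-randomised replicates, because merging hides jumps and disagreement.
3. If rates differ sharply, reseed the outermost pair on unchanged ages, because conflict there reveals non-convergence.
4. Merge converged runs, recording that species differences in preservation are ignored.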